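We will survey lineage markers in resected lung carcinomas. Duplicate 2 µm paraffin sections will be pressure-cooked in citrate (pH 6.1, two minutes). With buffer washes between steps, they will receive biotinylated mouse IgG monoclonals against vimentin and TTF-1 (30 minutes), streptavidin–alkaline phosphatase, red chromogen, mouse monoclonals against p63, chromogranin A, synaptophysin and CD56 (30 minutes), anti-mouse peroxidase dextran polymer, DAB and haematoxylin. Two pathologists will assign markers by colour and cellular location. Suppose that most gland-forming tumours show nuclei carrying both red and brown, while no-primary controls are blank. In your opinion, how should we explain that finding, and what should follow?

The two-coloured nuclei are most likely TTF-1 detected twice, and they should not be scored as TTF-1 and p63 co-expression. The staining sequence needs correcting before the survey proceeds.

The first-round antibodies remain mouse IgG despite their biotin, and buffer washes leave them on the section. The anti-mouse polymer will therefore bind them along with the second cocktail, since the red precipitate does not reliably shield them. Most lung adenocarcinomas express nuclear TTF-1, so DAB will land on their red nuclei whether or not p63 is present. Some adenocarcinomas do express p63, usually focally, but this protocol cannot identify them. Location cannot separate two nuclear markers, and the no-primary controls are blank because they lack the very antibody being picked up.

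Look first at vimentin-positive stroma, which should also carry brown over its red. Then run the full protocol with only the second primary cocktail omitted. Brown nuclei in that control confirm the cross-detection, while p63 alone on an adjacent section will show how much real expression there is.

For the survey, either add a validated heat step to remove or denature the first antibodies after developing a heat-stable red, or use rabbit second-round primaries with a rabbit-specific polymer. Single stains on serial sections would also work. Confirm that the omission control is free of brown under any revised double stain, then restain and rescore the cases.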